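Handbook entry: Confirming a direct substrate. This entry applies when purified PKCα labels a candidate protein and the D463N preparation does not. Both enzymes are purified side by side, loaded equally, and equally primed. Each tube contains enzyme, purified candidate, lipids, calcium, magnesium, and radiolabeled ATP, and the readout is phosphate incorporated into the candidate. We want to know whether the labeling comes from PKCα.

One inactive mutant can mislead in cellular rescue, because it may also lose non-catalytic functions. D463N binds ATP much more weakly than the equally inactive D463H and behaves less like wild type. Reports are mixed, so compare both before interpreting a failed rescue. This assay measures phosphate transfer itself, so D463N suffices.

1. Run both preparations together, because D463N controls for copurifying kinases.
2. Include a tube without enzyme, because the candidate could carry contaminating activity.
3. Attribute labeling above both controls to PKCα, because it disappears when PKCα is inactive.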